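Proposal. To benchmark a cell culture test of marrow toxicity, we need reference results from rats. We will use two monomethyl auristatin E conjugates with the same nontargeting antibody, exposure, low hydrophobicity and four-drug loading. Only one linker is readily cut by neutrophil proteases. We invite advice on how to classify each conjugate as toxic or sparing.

Review. Any negative label depends on when observation stops, and a cutoff suited to quick responders puts slow ones in the wrong class. Some cattle Campylobacter isolates are typed as unable to make hydrogen sulfide at three days, although they blacken the test strip by five.

Your cleavable conjugate could similarly be labelled sparing after one dose, making a correct culture result look false. Early marrow injury appears to reflect hydrophobicity, which you have matched, while damage from cleavage probably builds over successive doses.

Please specify four weekly intravenous doses of 10 mg/kg, starting on day 1, with vehicle controls. Assign the labels from neutrophil and reticulocyte counts on days 22 and 29, together with terminal sternum and femur histology.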